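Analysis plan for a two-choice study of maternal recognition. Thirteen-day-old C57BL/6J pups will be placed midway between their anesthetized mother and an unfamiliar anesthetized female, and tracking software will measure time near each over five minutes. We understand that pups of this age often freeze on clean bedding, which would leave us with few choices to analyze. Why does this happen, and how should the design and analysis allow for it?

We will check a floor containing soiled home-cage bedding against a clean one before the main study, and will analyze immobility separately from choice.

The cause of the freezing is unknown. Unfamiliar surroundings may inhibit movement, or pups may be responding to handling or bright light. Bench experience is that most freeze on clean bedding when tested with the anesthetized mother alone. In that test, about nine in ten normally reared pups approach on a mixed floor, although its superiority rests on experience and the proportions may not be ideal. Our arena differs, and nest odor could itself affect recognition, so a check is needed.

1. We will collect bedding from each litter's cage, matching collection site and days since cage change.
2. We will combine 30 cc of it with 100 cc of clean corncob per standard mouse cage of floor area, spreading it evenly so that neither side is favored.
3. In one session, control littermates from several litters will be randomized to clean or mixed bedding and filmed singly from overhead for five minutes.
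4. The adults will be posed identically, with sides counterbalanced. They and the waiting pups will be kept warm. The arena will be cleaned, dried and given new bedding between pups.
5. Zones along each adult's belly and back will yield entry, latency, time in the zones and mean distance to the nearer zone. Time immobile will be scored independently.
6. Pups reaching neither adult will be retained with censored latencies, and models will account for litter. A motionless pup will not be counted as showing equal preference.

Less freezing on the mixture would not establish why pups freeze. Freezing on both floors will send us back to the bedding before we consider longer trials. We will keep the clean floor if pups approach well on both, and if the mixture reduces freezing, we will carry bedding into the main study as an experimental variable.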